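A precoat of polysorbate 80 lets polymer-RNA particles bind more targeting protein while keeping a normal size and charge. It can also abolish their uptake by cells, possibly because they break up in medium. Quality checks made partway through a process can approve material that will fail at the end.

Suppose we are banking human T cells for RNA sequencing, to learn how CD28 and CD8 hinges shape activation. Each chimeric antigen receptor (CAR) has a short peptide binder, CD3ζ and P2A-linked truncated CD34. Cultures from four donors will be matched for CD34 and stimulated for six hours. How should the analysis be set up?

Matching CD34 is our partway check, as sizing is for the particles. One construct can pass it with scarcely any CAR, by an unknown mechanism. The analysis would then list differences between activated and resting cells as hinge-regulated genes. With no binder stain, a CD3ζ blot must decide which samples are comparable.

1. Around day five, before matching, lyse five million cells per culture, including untransduced controls.
2. Run equal protein under reducing conditions and probe for cytoplasmic CD3ζ, starting near 0.2 µg/mL.
3. Find the CAR above endogenous 16 kDa CD3ζ. Divide its unsaturated signal by loading signal, then by CD34-positive fraction.
4. If values are comparable, match cultures and test for hinge effects within donors. Otherwise, record the comparison as confounded, check the weak plasmid's sequence and retest it without the marker.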